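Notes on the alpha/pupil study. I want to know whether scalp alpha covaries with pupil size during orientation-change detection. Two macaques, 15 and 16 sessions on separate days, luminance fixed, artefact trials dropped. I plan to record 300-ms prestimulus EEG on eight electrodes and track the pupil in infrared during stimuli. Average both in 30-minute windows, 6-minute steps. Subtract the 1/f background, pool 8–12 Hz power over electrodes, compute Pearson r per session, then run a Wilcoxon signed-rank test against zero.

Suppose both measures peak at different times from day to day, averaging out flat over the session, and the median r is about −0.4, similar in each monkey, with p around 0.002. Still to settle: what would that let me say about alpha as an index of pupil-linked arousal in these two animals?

My first worry is the smoothing. Neighbouring windows share 80% of their data, so each session contains few independent points, and unrelated traces could easily give a large r. But chance correlations would be positive as often as negative. I'm testing one r per separate day, so that extra scatter is already included in the Wilcoxon test. Shifting the median to −0.4 would take something consistent, such as a shared time-on-task trend, and peaks that move from day to day and average out flat argue against that.

Next I wonder what the equipment and routine do. Electrode gel settles and dries, the head restraint can produce muscle activity, and juice rewards bring licking and satiety. Drying and satiety should follow a similar course each day, which I don't see. Muscle activity is mostly broadband, so artefact rejection and 1/f subtraction should leave too little to explain this result in both animals.

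The infrared illumination shouldn't constrict the pupil appreciably, although the stimuli can. With luminance fixed and many trials per window, that response has no obvious reason to track prestimulus alpha except through the animal's state.

I could therefore say that, in these two macaques during this task, prestimulus scalp alpha covaries inversely with pupil size over tens of minutes, making it a moderate index of pupil-linked arousal. Higher alpha goes with a smaller pupil and, by inference, lower arousal. An r of −0.4 means roughly 16% shared variance in a typical session, so alpha wouldn't replace pupillometry, and I wouldn't extend the claim to single trials or causation.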